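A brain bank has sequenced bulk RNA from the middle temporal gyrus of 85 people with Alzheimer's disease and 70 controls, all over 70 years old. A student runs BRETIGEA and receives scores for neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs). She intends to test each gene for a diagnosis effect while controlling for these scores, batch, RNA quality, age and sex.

**Which scores should she expect to keep, and why?**

She should expect to keep all but the OPC score. Genes that track one cell population should rise and fall together across donors. In this kind of tissue, OPC markers manage correlations of only about 0.1, while the others reach roughly 0.4–0.8. Receiving a score does not show that it measures abundance.

**How can she confirm the choice in her own donors?**

She should find the median pairwise Pearson correlation within each type's top 100 markers. Next, she should estimate abundance 100 times from random subsets, taking 50 of the top 500 markers (25 of 250 for OPCs), and correlate the runs. A median near 0.1 together with poorly agreeing runs justifies exclusion, though no exact threshold has been validated.

**If the OPC score correlates with its own markers, does that rescue it?**

It does not, because the score was built from those genes and will resemble them even if they are noise. The evidence must come from agreement among markers and among random draws.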